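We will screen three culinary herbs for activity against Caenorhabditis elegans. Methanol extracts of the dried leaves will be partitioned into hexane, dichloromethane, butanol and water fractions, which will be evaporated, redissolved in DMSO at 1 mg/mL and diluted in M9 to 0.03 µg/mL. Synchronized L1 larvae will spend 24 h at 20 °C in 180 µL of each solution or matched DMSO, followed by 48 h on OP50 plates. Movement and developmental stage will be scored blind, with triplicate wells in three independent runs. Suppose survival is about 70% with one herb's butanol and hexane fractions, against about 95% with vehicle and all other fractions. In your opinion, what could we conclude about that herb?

Let's start with what the larvae actually receive. Going from 1 mg/mL to 0.03 µg/mL is about a 33,000-fold dilution, so each well holds 5.4 ng of fraction in 0.003% DMSO.

We might worry that leftover butanol or hexane is doing the killing, since the DMSO control contains neither and butanol evaporates slowly. But even if the entire weighed residue were solvent, we would have only 30 ng/mL, or roughly 0.4 µM butanol. Simple alcohols harm worms at millimolar concentrations or above, thousands of times higher. Hexane has the same mass ceiling and evaporates far more readily. We can dismiss carryover.

Could a day without food explain the deaths? L1 larvae normally tolerate that well in M9, and the vehicle and other fractions share the same fast with 95% survival. Handling therefore accounts for about five points of loss, well short of thirty.

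If the difference holds across our three runs, we can conclude that this herb contains extractable material that reduces larval survival under these conditions, by about 25 percentage points. That is a partial effect at a strikingly low dose, roughly 100 nM even if a fraction were a single 300 Da compound. Activity in both hexane and butanol suggests constituents of different polarity, although it does not establish how many there are, how they act or whether they affect other organisms. We would take those two fractions forward to a concentration series and further separation, and call the others inactive only at this dose.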